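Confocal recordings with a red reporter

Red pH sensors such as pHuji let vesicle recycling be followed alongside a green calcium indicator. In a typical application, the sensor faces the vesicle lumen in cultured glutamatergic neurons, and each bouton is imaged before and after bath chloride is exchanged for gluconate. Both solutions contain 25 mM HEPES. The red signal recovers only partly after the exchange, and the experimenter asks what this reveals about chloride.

Whatever the reporter, vesicles formed in low chloride can stop at a pH set by the buffer they enclose. Holding HEPES constant misses this, because the sensitivity emerges only when chloride is replaced. Repeat the recording with chloride, gluconate and methanesulfonate, each at 5 and 25 mM HEPES. Compare endpoints, and time acidification from the signal that survives a rapid pH 5.25 rinse after stimulation. Expect weaker buffering or methanesulfonate to restore full recovery while acidification remains slow. Since the supporting evidence is limited, verify this locally, and credit chloride only with effects common to every replacement.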